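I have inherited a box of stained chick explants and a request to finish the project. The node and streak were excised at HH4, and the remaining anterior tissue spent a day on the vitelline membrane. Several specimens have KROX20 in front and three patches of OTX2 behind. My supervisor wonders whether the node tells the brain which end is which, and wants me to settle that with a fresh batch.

A marker's final position records both what the cells became and where they travelled. This excision splits the neural plate, and with an open slot and room to spread, the halves fold separately, collide and protrude backwards. That alone could explain my reversed, patchy OTX2, so simply repeating the experiment would settle nothing.

I'll clear away yolk and saline and nudge the sides into contact with an eyelash knife. Then I'll burn small spots in the membrane at about 250°C, close to the explant and all the way round. After rechecking contact and recording orientation, I'll incubate for 24 hours. I expect a healed midline with OTX2 in front.

That expectation rests on example movies and stains, so I'll pilot the burn distance and film some cultures. I need tightly confined intact embryos and stage-matched explants retaining the node as controls. Everything gets a CHORDIN co-stain, with positives analysed separately. Normal order in the negatives would show only that coarse patterning can proceed without the node after excision.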